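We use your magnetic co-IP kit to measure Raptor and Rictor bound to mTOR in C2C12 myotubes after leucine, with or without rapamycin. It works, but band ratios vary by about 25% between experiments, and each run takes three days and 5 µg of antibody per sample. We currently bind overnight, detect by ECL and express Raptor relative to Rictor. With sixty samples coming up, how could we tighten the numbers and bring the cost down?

Start by expressing Raptor and Rictor each relative to the mTOR recovered in the same lane. Dividing one partner by the other combines their noise, and Rictor recovery itself may fall within a couple of hours of rapamycin, even with Akt phospho-Ser473 unchanged. If both partners drop, your ratio could hide the drug effect. This may vary with cells and buffer, so compare Rictor per mTOR with and without rapamycin in your myotubes. If you have mTOR blots from earlier runs, you can test this today.

Next, switch to near-infrared fluorescence for a wider linear range, or use a digital imager with unsaturated exposures if you stay with ECL. Check linearity with a dilution series, and put an aliquot of one pooled reference eluate on every gel.

For cost, compare 1, 2 and 5 µg of antibody on a single lysate, binding for three hours or overnight at 4°C. Blot the unbound fractions too, and choose the smallest amount and shortest time that maintain recovery. If 2 µg works, sixty samples need 120 µg instead of 300, and shorter binding saves a day. Check that the lysis and wash buffers use CHAPS at about 0.3%, because Triton and NP-40 destabilize these complexes.

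Run the sixty as five batches of twelve, with every treatment represented in each, one antibody lot, and the same differentiation day and starvation time. Express results against each batch's control. Before starting, run three IPs from one lysate: if those agree closely, the remaining spread probably comes from the cultures, and more biological replicates will help most.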